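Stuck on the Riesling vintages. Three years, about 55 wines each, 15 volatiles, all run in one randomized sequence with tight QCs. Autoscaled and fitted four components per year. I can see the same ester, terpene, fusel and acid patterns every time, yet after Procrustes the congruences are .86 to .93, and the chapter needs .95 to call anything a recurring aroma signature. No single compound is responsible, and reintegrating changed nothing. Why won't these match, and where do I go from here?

Most likely, each PCA is fitting the noise in its own 55 wines. Even exactly shared components often miss .95 after Procrustes, and your QCs and reintegration argue against an analytical problem. I'd leave the chromatograms alone and do the following.

1. Fit all vintages jointly, autoscaled within year, using common and cluster-specific simultaneous component analysis with each vintage as a cluster. Force zero, one, two, three, then all four components to have identical loadings, and plot explained variance. Sharing is supported where it costs little fit.

2. Calibrate that loss, since the method's reliability with only three groups is uncertain. Shuffle the year labels about 1,000 times, repeating the joint fits and your PCA and Procrustes. If your losses and congruences sit within those distributions, the vintages agree as well as random groups do, though subtle differences could be missed.

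3. If they do, fit one PCA to all 165 or so wines, still scaled within year, and bootstrap the loadings. Report how much variance each signature explains per vintage.

4. If sharing a component costs too much, check with parallel analysis that it deserves keeping, then compare its compounds' correlations by year. That could be a real vintage effect.

5. Take these results to your supervisor before changing the criterion. The .95 convention means virtually identical loadings, which is a stronger claim than recurrence, and it ignores sample size.

If the checks support it, write that four patterns recurred, with differences no greater than expected from sampling. If .95 must stay, report the values as "fairly similar" alongside the joint fit.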